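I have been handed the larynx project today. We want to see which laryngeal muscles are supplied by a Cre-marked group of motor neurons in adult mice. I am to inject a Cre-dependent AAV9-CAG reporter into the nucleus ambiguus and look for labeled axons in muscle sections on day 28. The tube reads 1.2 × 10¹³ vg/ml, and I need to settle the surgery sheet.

The target lies in the ventrolateral medulla, where AAV reportedly can cause sudden toxicity after two to three weeks, ahead of my harvest. Smooth recovery therefore won't tell me that neat stock is tolerated. I will dilute tenfold in sterile PBS to 1.2 × 10¹² vg/ml, place 50 nl at each of three sites, and immunostain the reporter. Such dosing can label cardiac projections, but it guarantees neither safety nor laryngeal labeling. I will pilot through day 28 with daily health checks and preset humane endpoints, lowering the dose if mice decline.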